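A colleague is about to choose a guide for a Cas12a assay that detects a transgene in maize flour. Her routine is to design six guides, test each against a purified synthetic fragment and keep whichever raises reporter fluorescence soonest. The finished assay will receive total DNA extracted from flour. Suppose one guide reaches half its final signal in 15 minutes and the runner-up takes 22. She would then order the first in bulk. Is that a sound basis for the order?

Her comparison leaves out the maize DNA that will accompany every real target. In AsCas12a reactions without preassembly, synthetic random DNA slows detection, and it slows some guides severalfold more than others. If her leader were slowed threefold and her runner-up 1.5-fold, they would take 45 and 33 minutes, and she would have bought the slower one.

In that system, guides generally hold up best when their first eight spacer bases, the seed, are rich in A and G. Low GC content also seems helpful. This pattern is untested for plant genomic DNA, so it should serve only as her starting preference when choosing the six candidates.

The important revision is to race them in DNA from non-transgenic flour, at the concentration the finished assay will contain. She should add the same amount of target for every guide, follow her intended mixing order and run triplicates alongside no-target controls. After subtracting the controls, she should note when each curve first passes half its maximum. The bulk order should go to the guide with the earliest time in maize DNA.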